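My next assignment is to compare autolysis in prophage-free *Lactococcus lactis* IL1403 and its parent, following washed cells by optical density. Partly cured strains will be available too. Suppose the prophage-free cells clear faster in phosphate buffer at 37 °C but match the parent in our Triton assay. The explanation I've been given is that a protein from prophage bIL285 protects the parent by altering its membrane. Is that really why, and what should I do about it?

That explanation is only a possibility. Partly cured strains lacking bIL285 also lyse faster, but nobody has shown a protective membrane protein. A heat-dependent change in the wall or in autolysin control could be responsible, as could another mutation picked up during curing.

I need an assay that shows the difference before I pursue its cause. Triton alone would hide it, and both strains lyse weakly in plain buffer at 30 °C. I'll run at least three independent cultures per strain with and without 0.05% Triton at 30 and 37 °C, making plain buffer at 37 °C my main comparison. From blank-corrected OD600, I'll calculate 100 × (1 − ODt/OD0) and weigh the gaps against culture variation.

I should also note which curve moves. At 37 °C, Triton reduces the cured strain's lysis and leaves the parent's about the same, so any mechanism must account for that direction.

I'll use the partly cured strains to narrow down the element, then restore it or delete it independently and retest in plain buffer at 37 °C before assigning the cause.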